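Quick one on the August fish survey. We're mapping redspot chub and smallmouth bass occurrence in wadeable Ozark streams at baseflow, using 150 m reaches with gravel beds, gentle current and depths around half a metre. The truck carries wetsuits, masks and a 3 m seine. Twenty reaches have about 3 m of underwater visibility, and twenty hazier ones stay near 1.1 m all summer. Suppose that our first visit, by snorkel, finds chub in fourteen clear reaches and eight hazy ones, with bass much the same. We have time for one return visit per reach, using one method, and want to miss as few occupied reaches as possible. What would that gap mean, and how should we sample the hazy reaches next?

Snorkel surveys work best in clear, shallow water, where an observer can see the bed and identify fish before they move off. At half a metre deep, your hazy reaches still allow a view of the bottom, but the strip searched is only about a third as wide, and wary fish can leave unseen. A similar drop in both species fits poorer detection. It also fits a shared dislike of whatever causes the haze, and fourteen against eight out of twenty is a small enough difference to arise by chance.

The useful question is how badly snorkeling could be doing. Finding chub in eight of twenty reaches implies detection of around 40% even if every hazy reach is occupied. If occupancy is really 70 to 80%, as the clear reaches suggest, detection is about 50 to 60%. Those estimates are loose, but they describe a weakened method that still works, and the bass results say much the same.

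Would the seine do better? Gravel, gentle current and shallow water make for clean hauls, and August offers catchable young fish. But a 3 m net is most effective on small, schooling fish that can be herded. Redspot chub and smallmouth are strong swimmers, often scattered or close to cover, and a metre of visibility still lets them dodge it. Haze that hampers a snorkeler does not necessarily make the net efficient.

Changing gear has the attraction of failing in different ways, since reaches missed once may be especially hard to snorkel. However, those reaches probably hold few fish, which also handicaps a short seine. A snorkeler can search all 150 m, including roots and boulders, and can recover much of the lost coverage with closer lanes. Waiting gains nothing because the haze persists.

Snorkel the hazy reaches again, moving slowly in lanes about 2 m apart and searching cover closely. The gap probably reflects missed fish at least in part and does not establish lower occupancy, so record two blank visits as not detected. I am moderately confident that this will miss fewer occupied reaches than your seine would.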